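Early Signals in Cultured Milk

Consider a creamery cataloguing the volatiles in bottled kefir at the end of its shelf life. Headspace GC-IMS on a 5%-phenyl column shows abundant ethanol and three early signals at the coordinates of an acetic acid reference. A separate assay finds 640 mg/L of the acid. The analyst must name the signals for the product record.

Matching coordinates are insufficient here. Acetic acid can escape detection near 700 mg/L, while ethyl acetate and diacetyl jointly reproduce its pattern. Evidence differs among laboratories, so map all three standards and ethanol locally. Above all, analyze a comparable low-yeast product with equal or greater acid content. Absent signals argue against the acid. In that case, report it from the assay and tentatively assign only signals matching the aroma standards, noting overlaps. To separate overlapping diacetyl and acid, try a polar column or, where supported, a drift tube around 120 °C.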